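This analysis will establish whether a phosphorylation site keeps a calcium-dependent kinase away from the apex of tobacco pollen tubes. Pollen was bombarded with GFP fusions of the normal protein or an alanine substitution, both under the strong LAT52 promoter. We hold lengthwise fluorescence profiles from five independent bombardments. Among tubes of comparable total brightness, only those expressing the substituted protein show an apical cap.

Many GFP variants self-associate at high local concentration, which total brightness does not measure. A tag can therefore retain a mutant while sparing its identically tagged control, in every bombardment.

We will repeat both fusions with unrelated, monomeric mCherry, leaving the constructs otherwise unchanged and confirming that the normal kinase remains active. At similar expression, we will compare (apex − background)/(shank − background) across all four. The cap will be credited to the substitution only if both tags show it beyond replicate variation. Since either tag could mislead, monomerized GFP will resolve any disagreement.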